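When a system provides something for itself, it matters little whether we add it or leave it out. Isolated snail neurons respond electrically to a chemical that releases nitric oxide, yet can ignore it within their native tissue, which probably makes enough already. Block that production and the response returns. A local supply can make an important input seem dispensable.

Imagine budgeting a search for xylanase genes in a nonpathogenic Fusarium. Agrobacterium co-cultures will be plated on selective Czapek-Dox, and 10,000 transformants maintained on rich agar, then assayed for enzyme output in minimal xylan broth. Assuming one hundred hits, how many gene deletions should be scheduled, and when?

Booking a hundred assumes that nutrients omitted from a crowded plate were dispensable to everything growing there. But neighbours can conceal a requirement. Like the tissue around the neuron, bacteria and untransformed hyphae may be suppliers, though this remains untested. Deletions could be wasted on mutants that merely starve in the assay.

Minimal selection can recover such strains, and screening concentrates them. If they were just 0.1% of this collection and all scored, they would be ten of the hundred hits. The real share must be measured before the number of deletions is fixed. Allow time for bacteria-free, single-spore purification, then a week comparing washed spores with the parent on rich, minimal and screening media, then nutrient rescue of the poor growers. Schedule deletions afterwards, setting aside hits whose growth and xylanase both return with supplements.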